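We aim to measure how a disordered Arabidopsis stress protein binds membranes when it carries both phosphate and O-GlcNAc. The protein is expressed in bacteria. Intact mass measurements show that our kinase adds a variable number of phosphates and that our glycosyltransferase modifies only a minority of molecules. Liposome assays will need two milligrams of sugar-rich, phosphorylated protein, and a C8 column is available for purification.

Most people would run both reactions and purify once. With tau, however, phosphorylation prevents useful sugar enrichment on C8, probably because mixed phosphoforms mask a small retention shift. We will therefore glycosylate, fractionate, recycle sugar-poor material and phosphorylate the enriched pool last. This behavior is not established for our protein, so a small pilot will check two things. Sugar count, calculated as mass gain divided by 203 Da, must vary across the peak. Phosphate count, calculated as further gain divided by 80 Da, should match an unglycosylated control. We will scale up if both hold.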